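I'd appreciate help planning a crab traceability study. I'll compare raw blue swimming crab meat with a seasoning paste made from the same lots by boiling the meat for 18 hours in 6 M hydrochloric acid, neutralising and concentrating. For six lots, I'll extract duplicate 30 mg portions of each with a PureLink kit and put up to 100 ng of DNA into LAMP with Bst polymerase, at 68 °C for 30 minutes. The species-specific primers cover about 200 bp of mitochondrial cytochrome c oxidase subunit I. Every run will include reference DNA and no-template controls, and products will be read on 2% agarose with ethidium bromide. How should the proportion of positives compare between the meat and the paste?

A short, multicopy mitochondrial target usually survives cooking, so you might expect both products to test positive. However, boiling for 18 hours in 6 M hydrochloric acid strips purines from DNA and breaks its backbone, leaving essentially no intact 200 bp templates. Neutralising and concentrating cannot restore them, and LAMP's sensitivity cannot compensate.

Expect all or nearly all raw extracts to be positive (12 of 12, covering six lots) and none of the paste extracts. A paste positive would suggest contamination or nonspecific amplification. The negatives will say nothing about which crab was used, so authenticate the meat before hydrolysis and link it to the paste through lot records.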